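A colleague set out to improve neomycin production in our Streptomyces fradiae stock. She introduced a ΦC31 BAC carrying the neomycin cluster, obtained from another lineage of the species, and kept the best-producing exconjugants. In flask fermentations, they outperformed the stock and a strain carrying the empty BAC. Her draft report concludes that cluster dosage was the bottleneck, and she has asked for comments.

The strains are useful, but the conclusion needs a control in which the native cluster is gone and one copy sits at the ΦC31 site. Integration changed the cluster's chromosomal environment as well as its number, and a relocated copy alone can sometimes match a two-copy strain. The empty BAC accounts only for the backbone and the interrupted site. I recommend the following work.

1. Delete the native region corresponding to the BAC insert as fully as feasible, and confirm the loss of neomycin. Any resistance or regulatory genes left behind would be doubled later.
2. Reclone the cluster from our stock, or sequence the borrowed one to exclude differences. Integrate the same construct into the stock and the deletion mutant.
3. Establish copy number and position by pulsed-field electrophoresis, Southern blotting and junction sequencing. Keeping the best producers may have favored clones with secondary insertions.
4. Ferment several independent clones of each type, chosen without regard to titer, alongside the stock and empty-BAC strain. Compare their distributions.
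5. Divide the gain using the empty-BAC titer E, the relocated single-copy titer R and the two-copy titer D. Relocation accounts for R − E, and retaining the native cluster accounts for D − R. Her interpretation is supported if R stays at E while D rises. If R is as high as D, relocation is enough, though a precursor ceiling could hide a dosage effect. An intermediate R suggests both causes.
6. Sample biosynthetic, regulatory and resistance transcripts through the fermentation. Increases would fit either cause, so the verdict rests on step 5.

She may well be right. Relocation sometimes brings no gain, and support for it in native producers is narrow and inconsistent across labs, which is why our stock needs its own test. For now, the report should say that the integrated cluster raised titer beyond the vector control, with the roles of copy number and location unresolved.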